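Any toxicologist might suppose that cells given chromate for a month would contain more chromium than cells given it for a day. Dividing lung cells can actually contain much less, for unknown reasons, even while their growth stays depressed. A brief exposure, then, can be a poor guide to a long one.

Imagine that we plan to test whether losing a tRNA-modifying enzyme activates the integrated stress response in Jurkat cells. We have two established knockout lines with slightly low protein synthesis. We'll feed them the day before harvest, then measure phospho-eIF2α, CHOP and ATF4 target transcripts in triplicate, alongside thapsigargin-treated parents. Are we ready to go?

We have borrowed our expectations from a short challenge and applied them to a permanent one, where signals often settle lower. For continual dosing, read the missing enzyme, and for chromium content, read our markers. Here any decline would probably come from feedback, and it could persuade us that an active pathway is idle.

In K562 knockouts, all these markers can miss mild, sustained activation. Thapsigargin offers no reassurance, since it tests only the detection of strong responses. We can merely suspect the same in Jurkat cells, so add a measurement of ATF4 translation. Use flow cytometry to read a red protein placed behind ATF4's upstream open reading frames, divided by GFP from a duplicate promoter. Repeat on four days, and titrate ISRIB around 500 nM for 24 hours. Accept activation if both lines consistently exceed the parents, and both ISRIB and putting the enzyme back narrow the gap.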